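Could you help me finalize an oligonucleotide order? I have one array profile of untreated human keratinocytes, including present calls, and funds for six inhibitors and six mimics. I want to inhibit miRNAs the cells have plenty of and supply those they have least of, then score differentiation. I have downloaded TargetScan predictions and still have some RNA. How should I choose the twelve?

The obvious approach is to sort families by target expression, buying inhibitors for the bottom and mimics for the top, but only the inhibitor half is justified. Families with elevated targets are not detectably less abundant than those whose targets match the background. Their targets tend to have longer, GC-poorer 3′UTRs, so the elevation may be unrelated to missing repression.

1. Keep present genes and families with more than 50 conserved targets among them. Pool all expressed predicted targets as background.
2. Test for reduced log expression with one-sided Wilcoxon and Welch tests, accepting p < 0.1.
3. Rank families by targets below the background median divided by targets above it, taking about as many as the tests selected.
4. Draw inhibitor candidates from families appearing on at least two lists.
5. Draw mimic candidates from all remaining families by relevance to differentiation, giving elevated targets no preference.
6. Run RT-PCR on your spare RNA before ordering. This screen misses some abundant miRNAs, flags some scarce ones, and cannot distinguish family members.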